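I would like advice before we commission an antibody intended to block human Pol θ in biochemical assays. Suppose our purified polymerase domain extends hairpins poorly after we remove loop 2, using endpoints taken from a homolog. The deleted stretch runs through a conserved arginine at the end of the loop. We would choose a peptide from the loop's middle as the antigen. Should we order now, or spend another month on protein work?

Spend the month, because your deletion does not show that the middle matters. In a fish Pol θ domain, losing the boundary arginine causes the hairpin defect, and the loop body is dispensable. That may well hold for human Pol θ.

Make an interior deletion sparing both hinges and an add-back restoring only the arginine. Titrate them beside your mutant and wild type, since binding tests or other substrates cannot separate these explanations. If the add-back restores activity, assign the defect to the boundary and drop it as grounds for choosing that antigen.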